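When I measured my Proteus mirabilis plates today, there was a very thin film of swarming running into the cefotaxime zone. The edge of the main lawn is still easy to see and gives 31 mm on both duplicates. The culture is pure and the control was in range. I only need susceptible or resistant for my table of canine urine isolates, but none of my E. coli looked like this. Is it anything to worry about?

No, that is normal for Proteus mirabilis, and you can record it as susceptible. Both EUCAST and CLSI say to ignore a thin veil of swarming and measure the edge of the main growth, as you did. Your 31 mm is comfortably susceptible under either, provided the disk matches the standard (5 µg for EUCAST, 30 µg for CLSI). E. coli doesn't swarm on these plates, which is why yours looked different.

There is no need to repeat it. Just note in your table which standard and edition you used, and that these cefotaxime breakpoints are human ones.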